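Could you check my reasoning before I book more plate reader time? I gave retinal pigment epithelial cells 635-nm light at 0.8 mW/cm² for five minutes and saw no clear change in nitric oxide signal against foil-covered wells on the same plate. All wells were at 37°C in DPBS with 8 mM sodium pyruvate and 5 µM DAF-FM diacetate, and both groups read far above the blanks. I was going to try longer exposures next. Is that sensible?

Yes, go ahead. A flat or negative response can come from the buffer when cells have no fuel or are given succinate, but yours already had 8 mM pyruvate. Dose is the natural next question, since five minutes delivered only 0.24 J/cm².

Keep the buffer and irradiance as they are, and try 15, 30, 60 and 90 minutes, each with a time-matched sham. Calculate 100 × (exposed − sham)/sham at each dose. Look for a modest increase that levels off around 3 J/cm², although your line may differ.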